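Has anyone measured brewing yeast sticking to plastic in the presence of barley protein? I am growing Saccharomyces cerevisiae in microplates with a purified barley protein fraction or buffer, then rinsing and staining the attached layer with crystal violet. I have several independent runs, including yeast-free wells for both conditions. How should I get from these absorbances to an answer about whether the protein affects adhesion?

Use the yeast-free buffer wells as the blank for both sets of cultures, and show the yeast-free protein wells as a separate interference control.

Giving each condition its own blank assumes that the protein holds equal dye with and without cells. In bacterial assays, protein alone can stain more than a culture containing it, so the subtraction can create apparent inhibition. Whether your yeast behaves this way is uncertain. Look at the four uncorrected averages: if protein alone clearly exceeds yeast plus protein, it cannot be the background in those cultures. The opposite ordering does not validate the subtraction.

For each run, calculate the difference D = (yeast with protein) − (yeast with buffer) and the interference I = (sterile protein) − (sterile buffer). Test D across runs, and make sure untreated yeast stains clearly above the blank.

A convincingly negative D cannot come from extra retained dye. A positive D below I might be nothing more than stained protein. With D around zero, say that staining did not detectably change and give I too. For borderline results, count attached yeast under a microscope.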